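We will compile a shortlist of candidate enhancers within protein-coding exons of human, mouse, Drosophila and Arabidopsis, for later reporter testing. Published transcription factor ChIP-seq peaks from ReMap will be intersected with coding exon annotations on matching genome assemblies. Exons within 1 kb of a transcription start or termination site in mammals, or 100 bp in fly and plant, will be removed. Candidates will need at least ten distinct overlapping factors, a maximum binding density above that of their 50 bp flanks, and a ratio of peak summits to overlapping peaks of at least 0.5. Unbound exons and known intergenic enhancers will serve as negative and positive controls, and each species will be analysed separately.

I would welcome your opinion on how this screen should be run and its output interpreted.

The first thing I would check is resolution. A typical internal exon is roughly 150 bp and a ChIP peak roughly 300 bp, so binding next door could easily overlap it. Your filters address this well. Randomly placed peaks would give a summit ratio of about 150/(150 + 300), or one third, and a cluster centred in the intron should give less. Requiring 0.5, together with density above the flanks, favours binding centred on the exon. The ratio becomes permissive above roughly 300 bp, but summits well inside a long exon are still exonic. There, just check that they cluster in coding sequence.

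Next is whether ten factors is too easy a threshold. ReMap covers roughly a thousand regulators in human and several hundred in each of the others, so ten is around one to a few percent, pooled across tissues. That need not mean simultaneous binding, and stringency will differ between species. Analysing them separately handles this for a shortlist, provided you do not read candidate counts as biological differences.

Finally, highly expressed or very accessible loci attract nonspecific ChIP signal. Removing transcript ends eliminates many of the worst cases. Some will remain, lowering your hit rate, but the reporter tests are there to resolve them.

I would run the screen as designed. Count each factor once, match controls for length and, where possible, GC content and expression, and check how well equivalent binding filters recover your known enhancers. Rank candidates by summit clustering and by the number of factors bound in the same cell type, then test the exon sequences in that cell type or a close match. The output will be a reasonable list of coding exons with concentrated factor binding, probably enriched for enhancers, with individual activity to be established by the reporters.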